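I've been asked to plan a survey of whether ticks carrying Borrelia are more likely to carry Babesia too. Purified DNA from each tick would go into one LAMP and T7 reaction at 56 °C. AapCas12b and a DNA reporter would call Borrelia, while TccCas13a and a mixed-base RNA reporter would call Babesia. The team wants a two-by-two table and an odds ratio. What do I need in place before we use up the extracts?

My odds ratio depends on one infection not producing the other's signal. Activated AapCas12b can cut the mixed-base reporter. That would move Borrelia-only ticks into the double-positive cell and inflate the association, however many ticks we collect.

This pair behaves cleanly in some labs and crosses over in others, so I need evidence from our own mix. I'll run each target singly at 1 ng/µL, plus a blank. If Borrelia lights the Babesia channel, I'll drop Cas13a and repeat. Continued signal implicates Cas12b, while its loss points to contamination or Cas13a cross-activation.

If it is Cas12b, I'll use poly(T) for Borrelia and HheCas13a with poly(U) for Babesia, since AapCas12b spares poly(U). I can't take HheCas13a's one-pot signal for granted, so that means screening primers and guides and repeating the controls. TccCas13a could remain as an extraction control, readable only in Borrelia-negative ticks.

I also need to detect scarce Babesia amid abundant Borrelia, or I could miss real coinfections. The extracts stay in the freezer until both checks pass.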